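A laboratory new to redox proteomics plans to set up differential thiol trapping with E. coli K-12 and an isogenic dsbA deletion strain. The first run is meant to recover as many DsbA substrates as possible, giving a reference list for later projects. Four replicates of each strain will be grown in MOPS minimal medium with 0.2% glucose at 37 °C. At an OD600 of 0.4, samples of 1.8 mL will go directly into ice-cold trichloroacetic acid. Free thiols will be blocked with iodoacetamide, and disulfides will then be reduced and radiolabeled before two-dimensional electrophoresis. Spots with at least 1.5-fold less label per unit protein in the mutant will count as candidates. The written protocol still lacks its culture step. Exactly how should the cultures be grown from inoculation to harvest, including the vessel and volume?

What must the cultures achieve? I need substrates to be oxidized in the wild type and reduced in the mutant. A protein that acquires its disulfides without DsbA will label equally in both and drop off the list.

Would an ordinary shaken flask allow that? It could. Oxygen and trace metals oxidize periplasmic thiols, and slow growth in minimal medium gives them time. The wild type would look perfect while the mutant's deficit shrank, and acid quenching cannot undo oxidation that preceded harvest.

Would restricting oxygen disable DsbA too? It should not, because DsbB can pass electrons to menaquinone. Glucose supports fermentation, and 0.2% should suffice for an OD600 of 0.4, although with less margin. I may lose some aerobically expressed proteins, but I expect to gain more through improved contrast.

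Could I simply leave flasks standing? Mutants lacking DsbA are nonmotile, so the strains could occupy different parts of an oxygen gradient. Full, sealed tubes largely remove that difference.

I would therefore grow the cultures with oxygen limited. For each strain, inoculate four separate colonies into 5 mL each of the MOPS glucose medium and shake overnight at 37 °C. Dilute each into prewarmed medium to an OD600 of about 0.01, so that new growth dilutes previously oxidized protein. Fill sterile 15 mL screw-cap glass tubes to the brim, seal without headspace, and incubate at 37 °C without shaking. Invert all tubes alike before reading their density through the glass, calibrated to a 1 cm path. At 0.4, open each tube once and immediately transfer 1.8 mL into the ice-cold acid.

I am fairly confident this will reveal more substrates than aerated growth, though unsure how many more. My one precaution is to confirm beforehand that both strains are still growing exponentially at 0.4 in these tubes.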